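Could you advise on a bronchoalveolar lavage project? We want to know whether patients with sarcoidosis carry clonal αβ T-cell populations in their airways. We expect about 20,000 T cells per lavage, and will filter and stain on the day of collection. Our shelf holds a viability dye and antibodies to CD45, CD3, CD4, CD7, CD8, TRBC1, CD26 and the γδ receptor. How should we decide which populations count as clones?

Start with what your reagents can see. The cells use one of two receptor constant regions, and you can detect only one. Whenever the second of two categories is assigned by absence of signal, anything halfway is ambiguous. It could belong to either category, or be a mixture, however neat it looks.

For you, that would be a cluster between the TRBC1-negative and TRBC1-positive peaks. In routine diagnostic specimens such clusters are a frequent artefact, even without T-cell malignancy. The mechanism hasn't been worked out, and I can't give you a rate for lavage, but I'd suspect it there too. Scoring those clusters could make a mixed inflammatory infiltrate appear clonal.

So don't let dim TRBC1 qualify a population as a clone. Buy a TRBC2 antibody and use both in one tube. Gate live cells, remove γδ cells, and define candidates with CD4, CD8, CD7 and CD26, since gating on dimness and then citing its uniformity would be circular. Collect at least 200 events per candidate and divide TRBC2-positive by TRBC1-positive events. Take below 0.18 or above 5.7 as provisional limits for restriction, and verify them on control lavages. A mixed population should resolve into two groups, as should the background T cells. Record any dim subset seen with TRBC1 alone as indeterminate until dual staining or rearrangement testing is done.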